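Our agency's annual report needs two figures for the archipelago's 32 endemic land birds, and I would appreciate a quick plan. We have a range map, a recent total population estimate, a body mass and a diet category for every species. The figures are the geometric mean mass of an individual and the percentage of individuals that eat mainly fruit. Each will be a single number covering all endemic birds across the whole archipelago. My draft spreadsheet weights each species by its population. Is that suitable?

Yes, population is the correct weight. Totals become unreliable weights when they are divided by range area and used as local densities in the cells of a map. A species' overall abundance says little about any particular cell, so equal species weights often work better there. You are pooling the entire populations of endemic species, which means that the totals count exactly the individuals you want to describe.

Let N be each species' population and m its mass. Calculate ΣN·ln(m)/ΣN and exponentiate it to obtain the geometric mean. For diet, sum N over the fruit eaters, divide by the sum over all 32 species, and multiply by 100. Range area enters neither formula.

Confirm that all estimates use the same unit, since some sources give pairs and others give mature individuals. To show uncertainty, repeatedly draw plausible populations from each estimate's error distribution, recalculate both figures, and report the middle 95% of the results. Review the most numerous species especially carefully, because they carry most of the weight.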